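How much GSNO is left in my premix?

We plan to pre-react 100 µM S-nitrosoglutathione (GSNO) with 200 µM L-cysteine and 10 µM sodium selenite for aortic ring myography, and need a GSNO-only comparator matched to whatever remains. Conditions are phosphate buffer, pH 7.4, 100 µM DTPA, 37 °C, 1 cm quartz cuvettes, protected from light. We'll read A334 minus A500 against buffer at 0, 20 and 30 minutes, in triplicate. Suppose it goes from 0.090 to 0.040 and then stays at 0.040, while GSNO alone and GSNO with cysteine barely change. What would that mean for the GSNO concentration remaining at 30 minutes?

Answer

With an extinction coefficient near 900 M⁻¹ cm⁻¹, your starting 0.090 fits 100 µM, and 0.040 would convert to about 44 µM. That conversion requires GSNO to be the only thing absorbing at the end. Nitrite and the disulfides contribute almost nothing at these concentrations, while darkness, DTPA and your steady controls argue against photolysis or trace copper. The fall therefore looks like real, selenite-dependent loss of nitrosothiol.

The selenium itself is harder to dismiss. Cysteine reduces selenite through a selenotrisulfide to elemental selenium, which can stay suspended as an inconspicuous colloid. This absorbs and scatters much more at 334 than at 500 nm, so your subtraction removes only part of it. You have just 10 µM, but an effective coefficient of a few thousand per mole of selenium would give roughly 0.02 to 0.03, which is much of your residual. Neither control contains selenium, so neither would reveal it.

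The plateau doesn't settle matters. The reaction could stall with GSNO left because selenium redox cycling has exhausted the cysteine, or it could run nearly to completion and leave a stable background. Both would give a reproducibly flat trace. Cysteine also takes the nitroso group from GSNO to form S-nitrosocysteine, which has almost the same spectrum. Even your unchanged cysteine control probably contains both, and they need not relax a ring equally.

I would read 44 µM as an approximate ceiling, with the true GSNO concentration possibly near zero. I'm confident these readings cannot fix the value, although the size of the selenium contribution is uncertain. An error of severalfold would be enough to distort your potency comparison.

Set the comparator by running the 30-minute premix promptly on reversed-phase HPLC against fresh GSNO standards, under conditions that separate GSNO from S-nitrosocysteine, and match to that peak.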